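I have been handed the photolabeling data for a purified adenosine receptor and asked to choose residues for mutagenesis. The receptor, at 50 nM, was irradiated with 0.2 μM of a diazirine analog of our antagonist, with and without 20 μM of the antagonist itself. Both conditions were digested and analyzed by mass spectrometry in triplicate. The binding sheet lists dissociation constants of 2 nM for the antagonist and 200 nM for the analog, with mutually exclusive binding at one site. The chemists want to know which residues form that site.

The parent binds at 2 nM, a hundred times more tightly than the probe, and was added at ten thousand times its dissociation constant. That decides how I can read the competition.

I would be wary with a small, greasy, weakly binding parent. A real site can then stay labeled despite a 100-fold excess, possibly because the probe binds more tightly or both molecules fit in the pocket. I would have to leave unprotected sites unresolved and rank them by saturation in a probe titration and by structural and functional evidence.

Here the two compounds exclude each other, so I can calculate the labeling that should remain as (1 + P/Kp)/(1 + P/Kp + L/KL). P and L are the free probe and parent concentrations, and Kp and KL are their dissociation constants. I get 2/10,002, or about 0.02%. Even if detergent takes up nine tenths of the parent, only about 0.2% remains. The site we want should lose essentially all its labeling, so I will use the ordinary protection filter.

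1. I will list the confidently identified adducts and mark regions without peptide coverage as untested.
2. For each peptide, I will divide the labeled peak area by the sum of the labeled and unlabeled areas.
3. I will keep the adducts that the antagonist suppresses reproducibly. Labeling that is unchanged does not report the 2 nM site, and I can set it aside.
4. I will dock both compounds into the receptor conformation that the antagonist stabilizes, allowing for a labeled residue one or two helical turns from the parent's pocket.
5. I will propose mutations in the pocket lining, with measurements of both baseline signaling and antagonist response, so that a broken receptor is not mistaken for a lost contact.

The existing runs are enough to make this selection, and I can start on the peak areas today.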